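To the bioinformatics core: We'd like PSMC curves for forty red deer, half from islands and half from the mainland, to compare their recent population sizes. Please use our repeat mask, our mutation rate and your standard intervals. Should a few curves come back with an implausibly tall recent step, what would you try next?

We would look first at what the program is told and cannot revise. Errors in such instructions tend to emerge in the numbers that it is allowed to estimate. Feeding researchers see this when their satiety score assumes that nothing remains from earlier meals: a small meal takes the credit for food already in the gut.

PSMC is told that its first four time slices share one size. If the population changed during that span, the mismatch probably inflates a recent estimate, which you could mistake for an island boom. Splitting those slices for all forty deer is tempting, but it can mend some curves while putting spikes into previously clean ones, perhaps because each slice holds little information.

We would run all the deer, including the unremarkable ones, under `4+25*2+4+6`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`. You would receive each animal's curve with the least extreme single-interval spikes, labelled by pattern, along with the alternatives. Before reporting a recent island–mainland difference, confirm that it also holds under a common pattern.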